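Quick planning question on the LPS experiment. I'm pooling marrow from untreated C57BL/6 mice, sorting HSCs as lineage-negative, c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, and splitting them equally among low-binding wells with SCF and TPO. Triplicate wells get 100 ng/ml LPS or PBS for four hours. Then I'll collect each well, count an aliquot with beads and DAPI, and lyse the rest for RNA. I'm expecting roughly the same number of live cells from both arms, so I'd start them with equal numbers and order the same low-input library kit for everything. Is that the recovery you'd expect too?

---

The cells come from one pool and are sorted before treatment, so the arms start alike. Inflammation can shift surface markers and move stem cells out of the marrow, which distorts recovery when mice receive LPS. Here the donors are untreated and the final count uses only beads and DAPI, so neither effect applies.

Could LPS change the true number within four hours? HSCs can respond through TLR4, and I'd expect transcription to change, but they are mostly quiescent and generally need more than a day to complete a first division. Substantial death also seems unlikely at this dose with SCF and TPO present. The sort should leave very few mature myeloid cells to release damaging amounts of cytokine.

That leaves whether treated cells are harder to collect. Activation could make them stickier, so that equal numbers in the wells would give unequal numbers in the tubes. But low-binding plastic, with no stroma or matrix coating, gives them little to hold on to, and the exposure is short. Ordinary transfer losses should affect both arms similarly, and sampling noise from counting a small aliquot will probably exceed any treatment effect. Any change in RNA per cell should also be small relative to the working range of a low-input kit.

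So yes, I'd expect roughly equal live recovery, somewhat below the sorted number in both arms, and I'm fairly confident of it. Start with equal numbers and order the same kit for everything.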